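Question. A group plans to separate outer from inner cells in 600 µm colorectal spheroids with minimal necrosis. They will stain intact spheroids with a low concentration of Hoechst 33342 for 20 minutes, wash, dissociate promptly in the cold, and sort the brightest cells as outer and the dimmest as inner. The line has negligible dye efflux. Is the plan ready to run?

Model answer. Transporters could make outer cells look dim, but this line barely exports the dye.

The plan reads depth from the brightness of a retained label. That reading can fail when the interior captures a probe preferentially and has time to accumulate it. For example, 24 hours with 2 µM of the acid-sensitive peptide pHLIP variant 3 leaves a core much brighter than the rim, beyond a trough at roughly 50-100 µm, probably through retention.

This group, however, is using a brief pulse of a DNA stain. Every nucleus binds it, so the outer layers take it up first and little reaches the centre in 20 minutes. These are the standard conditions for sorting spheroid cells by a diffusion gradient. The plan is ready: stain, dissociate and collect bright cells as outer and dim cells as inner.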